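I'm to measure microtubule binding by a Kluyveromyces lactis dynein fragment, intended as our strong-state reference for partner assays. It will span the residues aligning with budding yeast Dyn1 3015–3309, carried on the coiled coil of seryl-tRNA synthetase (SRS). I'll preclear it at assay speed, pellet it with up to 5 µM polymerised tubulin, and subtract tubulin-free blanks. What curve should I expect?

Aggregates could mimic binding, but the preclearing and blanks cover that. What holds my attention is that the carrier pins the ends of two helices that normally shift to regulate affinity. Pinned helices favour one offset, so the curve will describe whichever state those ends impose.

In Saccharomyces cerevisiae, these ends give weak 89:82 behaviour, with a Kd of very roughly 8 µM. I can only suspect the same here. If so, my curve won't reach half-saturation, and our supposed strong reference could under-report partners.

I'll extend the tubulin range and make a second construct, grafting the equivalent of Dyn1 3097–3220 straight onto SRS's helices. The S. cerevisiae graft is about ninefold tighter, though that ratio may not carry over. Should we need the stalk, I'll start four residues later, matching 3019–3309, and add the equivalent K3077C/A3250C disulfide under non-reducing conditions. I'll titrate them side by side before calling any of them our strong reference.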